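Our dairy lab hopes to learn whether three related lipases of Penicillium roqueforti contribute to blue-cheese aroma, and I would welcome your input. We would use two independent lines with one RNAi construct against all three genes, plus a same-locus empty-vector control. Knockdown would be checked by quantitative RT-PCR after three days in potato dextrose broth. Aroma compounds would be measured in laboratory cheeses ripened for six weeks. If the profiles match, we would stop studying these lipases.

Base that decision on RNA from the six-week cheeses. In another mould, Botrytis cinerea, a construct silences five xylanase genes in tomato-extract culture, yet two exceed wild-type expression in tomato leaves. Whether P. roqueforti does anything comparable is uncertain. If it does, an active lipase could preserve the aroma and lead you to abandon a family that matters.

Grow both lines and the control in broth and cheese, with at least three biological replicates. Sample the cheese at six weeks and also earlier, since aroma accumulates during ripening. Use primers outside the RNAi fragments and stable references specific to the mould. For each lipase, subtract the mean reference quantification cycle from the target's, then subtract the control's difference for the same material and age. The result is ΔΔCq, and 2^(−ΔΔCq) gives relative expression when efficiencies approach 100%. Do not combine the three values.

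If one escapes, keep the project open, try another fragment or a deletion, and recheck all three. Drop the lipases only if all stay suppressed in cheese, enzyme activity is low where you can measure it, and both lines give normal aroma.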